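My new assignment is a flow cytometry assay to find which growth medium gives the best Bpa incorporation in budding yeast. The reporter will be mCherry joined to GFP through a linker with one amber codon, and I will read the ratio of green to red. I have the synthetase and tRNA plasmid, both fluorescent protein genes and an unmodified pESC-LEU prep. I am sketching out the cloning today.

That LEU2 marker has a passenger, a leucine tRNA gene starting 463 nucleotides before its start codon. It reportedly depresses Bpa incorporation strongly, so cloning directly could leave me optimizing media around a vector defect. Before inserting the reporter, I will verify that HpaI and SfoI each cut once, drop the segment between them and religate the purified, blunt backbone. Then I will sequence the join and check growth without leucine. No fold change is established, so I will run the reporter on both backbones, with and without Bpa.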